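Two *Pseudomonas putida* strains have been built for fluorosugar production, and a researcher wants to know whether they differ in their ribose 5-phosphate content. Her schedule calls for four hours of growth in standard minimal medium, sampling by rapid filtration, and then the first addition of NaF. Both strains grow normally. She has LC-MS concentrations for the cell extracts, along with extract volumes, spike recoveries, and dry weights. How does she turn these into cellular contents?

Suppose cells of dry mass X contain q moles per gram. If extraction recovers a fraction r into volume V, the measured concentration is C = rqX/V.

This equation counts only what the cells retain. After a day or two in fluoride, membranes can be damaged despite normal growth, and accounting for a sugar phosphate requires adding terms for medium and wash. Her samples, however, were taken before any fluoride was added, so that damage cannot have occurred.

She can rearrange as usual to q = CV/(rX) and compare the strains from their extracts.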